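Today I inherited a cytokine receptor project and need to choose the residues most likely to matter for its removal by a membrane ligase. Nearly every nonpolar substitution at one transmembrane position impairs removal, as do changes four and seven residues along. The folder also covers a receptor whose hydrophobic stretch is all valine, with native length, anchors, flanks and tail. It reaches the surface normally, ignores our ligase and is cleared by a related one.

Can I take these hits as evidence that the native sequence matters? That reading goes wrong when a ligase would accept a featureless helix and the mutations merely introduce something it cannot tolerate. Here the all-valine receptor answers the question. A featureless helix is not enough for our ligase, although the protein gets to the surface and can be cleared by another one. I have no reason to hold up the mapping.

I'll put the positions on a helical wheel and rank them by how consistently nonpolar and weakly polar changes impair removal. The position that tolerates almost nothing comes first. The two that lie four and seven residues along fall on the same face, so they come next. Those are also the residues I would restore first in the valine background, bearing in mind that one alone may give little rescue.

My summary will say that the data support a requirement for the native transmembrane sequence, with these three positions as the leading candidates. Whether they physically touch the ligase is a separate question.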